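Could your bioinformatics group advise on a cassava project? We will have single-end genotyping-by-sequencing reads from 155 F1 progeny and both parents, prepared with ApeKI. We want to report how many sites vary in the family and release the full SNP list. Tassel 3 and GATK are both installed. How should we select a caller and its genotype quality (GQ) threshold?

Thanks for asking early. Your total will grow whenever a single observation disagrees with the rest, and counts of that kind collect errors from everything that really stayed the same. Microscopists face this when tracking nerve terminals from day to day: a terminal that has simply moved is logged as a new one.

For you, one miscalled heterozygote can make a monomorphic site look variable, so the release would overstate the family's variation.

Please don't rely on high GQ or on agreement at shared segregating markers. Tassel 3 at GQ ≥99 can pass that comparison with around thirty times the false SNPs of GATK at ≥20, though your ratio may differ.

Send us both complete outputs. Using sites called in at least 80% of plants, we'll assign heterozygosity below 0.2 to AA×AA and above 0.8 to AA×aa, splitting the remainder at minor allele frequency 0.37. We'll count forbidden genotypes separately in each class, including every minor-allele call in AA×AA, then compare callers across thresholds at equal mappable yield.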